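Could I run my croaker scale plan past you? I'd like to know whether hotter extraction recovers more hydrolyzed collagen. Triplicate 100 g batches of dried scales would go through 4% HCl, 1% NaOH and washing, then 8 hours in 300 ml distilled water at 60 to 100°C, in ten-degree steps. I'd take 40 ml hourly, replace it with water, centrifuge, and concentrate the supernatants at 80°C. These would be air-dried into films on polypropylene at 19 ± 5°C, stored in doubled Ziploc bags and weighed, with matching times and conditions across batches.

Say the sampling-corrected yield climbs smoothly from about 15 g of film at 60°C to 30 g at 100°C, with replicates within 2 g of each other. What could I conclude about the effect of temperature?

You could conclude that, over 60 to 100°C and with this 8-hour protocol, hotter extraction recovers more hydrolyzed collagen, with about twice as much crude product at the top of the range as at the bottom. The 15 g rise is far larger than the 2 g spread among replicates, and it runs smoothly through five temperatures. It also makes chemical sense, since heat unwinds the triple helix and breaks the chains into pieces that dissolve more readily.

I do pause over weighing air-dried films, because some of that mass is water, and the hotter extracts might hold a different amount. How much could that contribute, though? Gelatin-like films dried in room air hold roughly 10 to 15% water. Suppose I take an unfavourable case, with 10% in the 60°C films and 20% in the 100°C films. That still leaves 13.5 g against 24 g of solids. To erase the difference, the 30 g film would have to be about 55% water, and you would be handling a wet gel or syrup. With drying and storage matched, a realistic difference of a few percentage points shifts the weights by around a gram, which is within your replicate spread.

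So I'd go ahead as planned, and report that the yield of air-dried film rose from about 15% to 30% of dry scale weight, averaging close to 3.75 g per ten degrees.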